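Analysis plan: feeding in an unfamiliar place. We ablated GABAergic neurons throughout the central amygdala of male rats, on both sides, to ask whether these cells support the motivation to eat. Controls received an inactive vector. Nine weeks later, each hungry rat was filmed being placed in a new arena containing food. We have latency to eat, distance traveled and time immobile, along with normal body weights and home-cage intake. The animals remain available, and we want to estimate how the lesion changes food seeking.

Before interpreting latency, we will determine whether the rats have seizures during testing. The central amygdala provides feedback inhibition to the posterior basolateral amygdala, which can drive seizures. In male mice, removing these inhibitory cells can cause epilepsy within one to two months, and new surroundings appear to provoke attacks. A seizing or recovering animal would be scored as unmotivated, however normally it eats at home. The evidence on novelty is only observational, and the risk in rats needs to be checked directly.

1. An observer blind to group will review all footage, including transfers, using modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. We will also search the records for unexplained deaths.
2. Because video misses subtle seizures, the decisive measurement will be synchronized video and EEG. Both groups will receive frontal and parietal skull screws with a cerebellar reference. After recovery, we will sample at 1 kHz through several home-cage days, the transfer and a feeding test in another unfamiliar arena.
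3. We will set detection thresholds against baseline and control recordings. Each immobile bout will be inspected for spikes and for high-amplitude discharges followed by flattening, which mark generalized seizures.
4. We will report seizure incidence by group, then analyze movement with and without ictal and postictal periods, ending each exclusion when the EEG recovers. Latency will be reported with and without affected trials.
5. We will acknowledge that any remaining difference could reflect chronic epilepsy, and that a short negative recording can miss sporadic or deep seizures.
6. To address normal function, a further cohort will undergo acute reversible inhibition or earlier testing. It will also have EEG, since neither approach is known to be free of seizures.

Meanwhile, we will describe any delay in eating as an effect of ablation, with seizures as a possible cause.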